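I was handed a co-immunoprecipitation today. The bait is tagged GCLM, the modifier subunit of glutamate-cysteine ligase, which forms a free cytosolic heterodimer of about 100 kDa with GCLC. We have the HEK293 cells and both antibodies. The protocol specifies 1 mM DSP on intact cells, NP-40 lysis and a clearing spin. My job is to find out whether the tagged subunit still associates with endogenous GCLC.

Most people would start with the written dose of 1 mM, so I am asking whether anything argues against it. That much DSP can cause trouble when a bait belongs to a large RNA-protein assembly, as FMRP does. Crosslinking probably joins those assemblies into networks that disappear into the pellet, and the dose may have to fall to around 10 µM.

My bait sits in a small, free heterodimer. It has no ribosome or RNA granule to tie it into such a network, so I have no reason to depart from the conventional dose. Cutting it a hundredfold could just leave fewer dimers linked.

I will dissolve DSP fresh in dry DMSO and treat washed cells at 1 mM in PBS for 30 minutes at room temperature. After a 15-minute Tris quench, I will lyse, clear and immunoprecipitate as written. Cells lacking the tag will get identical treatment, and I will include an uncrosslinked sample. I will then probe reduced inputs and eluates for both subunits, looking for GCLC recovery that depends on the tagged bait.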